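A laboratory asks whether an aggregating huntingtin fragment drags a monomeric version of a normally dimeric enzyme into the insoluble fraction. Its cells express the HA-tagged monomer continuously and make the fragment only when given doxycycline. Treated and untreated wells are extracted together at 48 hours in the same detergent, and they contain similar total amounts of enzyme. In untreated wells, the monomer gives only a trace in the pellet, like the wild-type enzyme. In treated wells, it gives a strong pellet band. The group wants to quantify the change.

The calculation follows from the routes by which a protein reaches a pellet.

1. Extraction divides the enzyme into a pellet amount P and a supernatant amount S. Divide each band intensity by the proportion of that fraction loaded, so that both refer to the whole sample.

2. Both amounts scale with the number of cells harvested. The index I = P/S cancels that factor.

3. Enzyme can contribute to P because it becomes insoluble unaided or because the fragment makes it insoluble. A single band cannot separate these routes.

4. The unaided route can be large. Untagged F50E/G51E SOD1, an engineered monomer that is close to native after purification, ends up about as insoluble as the ALS mutant A4V when overexpressed in HEK293FT cells for 48 hours. Images of its human fluorescent fusions give no warning. Such a background cannot simply be subtracted, because a co-expressed protein may alter it.

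5. That behavior is not established for all engineered monomers. What matters is the index of this construct without the aggregating protein, with the same tag, cells, expression level, harvest time and detergent.

6. The untreated wells provide exactly that value. They contain the same monomer at a similar level, and it barely pellets, just like wild type. The unaided route is therefore negligible here.

7. The ordinary reading follows. Calculate I for every well and compare treated with untreated wells across independent experiments. To express the result as the insoluble share of the enzyme, use P/(P + S), which equals I/(1 + I). Report both conditions directly, because a fold change over a trace band is unstable.

The group can conclude that inducing the fragment moves the enzyme into the insoluble fraction. As with any fractionation, this locates the enzyme without showing that both proteins lie in the same particles.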